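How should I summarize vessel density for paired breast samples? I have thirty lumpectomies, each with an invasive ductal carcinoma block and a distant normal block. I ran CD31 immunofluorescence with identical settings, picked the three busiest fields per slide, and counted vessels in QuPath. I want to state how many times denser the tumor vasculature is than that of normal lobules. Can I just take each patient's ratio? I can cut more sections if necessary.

Your counts come from two selections: a vessel had to show enough CD31 to register, and it had to lie in a field chosen for abundant CD31. Both can work against normal lobules. There, most capillaries may stain for CD36 while CD31 and von Willebrand factor remain undetectable. Carcinoma vessels are largely CD31-positive and CD36-negative. Identical settings can thus capture most tumor vessels but only a minority of normal ones.

I would cut those extra sections and proceed as follows.

1. Label CD31 and CD36 together in distinct channels on all samples. This matters most, since either alone favors one tissue. Include vimentin to help distinguish vessels from CD31-positive plasma cells.

2. Establish cutoffs on slides without primary antibody. Adjust the CD31 concentration using lobular capillaries, because large vessels can look excellent while small ones stay invisible.

3. Replace hotspots with fields sampled by anatomy. Annotate stroma inside lobules, between lobules, and within tumor separately.

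4. Remove adipocytes by their shape, as their rims also carry CD36.

5. Inspect CD36-only objects in a pilot set. A laminin sheath, a single row of erythrocytes, and a connection to a CD31-positive vessel support calling them capillaries.

6. Combine the channels so that each validated vessel, along with its pericytes, becomes one object. Divide the number positive for either marker by the annotated area.

7. Take each patient's tumor-to-lobule ratio from those densities. Also report the percentages of CD36-only, CD31-only, and double-positive vessels.

To see what CD31 misses, calculate m = CD36-only vessels / total vessels for each tissue. Within the same fields, a CD31-based ratio is too high by a factor of (1 − m in tumor) / (1 − m in normal).

That factor might approach three, but this is an extrapolation, and other groups' results are inconsistent. Determine it on your own slides at several defensible cutoffs.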